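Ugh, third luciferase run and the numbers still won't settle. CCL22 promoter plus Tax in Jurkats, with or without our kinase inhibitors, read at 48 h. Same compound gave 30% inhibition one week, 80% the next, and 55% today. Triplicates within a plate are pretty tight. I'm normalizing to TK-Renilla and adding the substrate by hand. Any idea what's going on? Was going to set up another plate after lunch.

I suspect Tax induction is varying between transfections, since tight triplicates point to something that changes between runs. Before setting up another plate, compare the raw firefly and Renilla counts from all three, and check these in order.

1. Does Tax's fold induction in the vehicle wells vary? Weak induction distorts percent inhibition. Split cells the day before, use the same DNA preps, and pool the Tax transfections before dividing them among treatments.
2. Does Renilla move with treatment? Both Tax and kinase inhibitors can affect TK-Renilla. If firefly inhibition alone is consistent, use pooled cells and normalize to viable cell number or protein.
3. Are induction and Renilla both steady? Then suspect dosing. Use a fresh aliquot, look for precipitate, and match DMSO at 0.1% or less.
4. Do counts drift in reading order? That's less likely, but adjacent triplicates can hide it, so keep the delay between substrate and reading constant.

If the cells are in log phase, go ahead today with pooled transfections, an empty vector control, and five threefold dilutions spanning your usual dose, since a single dose near the IC50 magnifies small differences. Add drug at a fixed time and read at 24 hours to limit toxicity, checking viability alongside.

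If it still wanders, measure endogenous CCL22 by qPCR.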